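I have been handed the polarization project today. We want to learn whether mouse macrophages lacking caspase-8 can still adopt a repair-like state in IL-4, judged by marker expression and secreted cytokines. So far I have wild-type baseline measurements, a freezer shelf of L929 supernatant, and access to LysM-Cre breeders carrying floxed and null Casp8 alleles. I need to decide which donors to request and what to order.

Above all, I should request flox/flox LysM-Cre donors and differentiate their marrow with recombinant M-CSF at 100 ng/mL. Flox/null with L929 is tempting, but a single cut might remove caspase-8 while progenitors still depend on it, leaving me polarizing undeleted survivors. Two floxed copies may buy time. That should spare me blocking necroptosis, which could distort the responses I want. The timing idea is unproven and labs' experiences vary, so my first batch goes to PCR, immunoblot and cell counts against Cre-negative littermates.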